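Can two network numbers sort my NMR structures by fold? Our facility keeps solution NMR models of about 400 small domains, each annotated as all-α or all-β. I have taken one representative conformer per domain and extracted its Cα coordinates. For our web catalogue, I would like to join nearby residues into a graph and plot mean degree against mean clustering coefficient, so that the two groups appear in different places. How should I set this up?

Best answer: The standard recipe joins Cα atoms within 7–8.5 Å, and it will probably give you one merged cloud. At that reach, helices and sheets are both full of triangles. Near 5.5 Å, the same two averages can tell them apart, probably because helical turns still close triangles while sheets close few.

Rebuild your graphs from 5.0 to 8.5 Å, using 0.1 Å steps below 6 Å and keeping chain neighbours linked. Small steps matter, since by 5.0 Å little but the backbone survives and the useful separation collapses.

For each graph, mean degree is twice the link count divided by the residue count. Clustering is the residue average of 2t/[d(d−1)], for d neighbours with t links among them. Fit a logistic regression on both at every distance, pick the distance on training domains, and score each class on families you kept aside. State the range that works alongside your plot.

Support for this comes from high-resolution, ligand-free crystal structures. Your models share the same helix and sheet geometry, but let the reserved families confirm that it carries over.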